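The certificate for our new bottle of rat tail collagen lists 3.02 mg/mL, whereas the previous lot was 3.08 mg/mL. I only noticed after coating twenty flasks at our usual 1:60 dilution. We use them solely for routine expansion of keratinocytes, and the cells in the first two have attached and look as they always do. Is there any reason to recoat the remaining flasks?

No, there's no reason to recoat. At 1:60, the new lot gives you 50.3 µg/mL and the old one gave 51.3 µg/mL. That 2% difference is comparable to the error in pipetting viscous collagen, and far too small to matter for keratinocyte attachment. Your first two flasks also show that the new lot works.

Use the remaining eighteen as usual and keep the same dilution for this bottle. Just note the new lot number in your records.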